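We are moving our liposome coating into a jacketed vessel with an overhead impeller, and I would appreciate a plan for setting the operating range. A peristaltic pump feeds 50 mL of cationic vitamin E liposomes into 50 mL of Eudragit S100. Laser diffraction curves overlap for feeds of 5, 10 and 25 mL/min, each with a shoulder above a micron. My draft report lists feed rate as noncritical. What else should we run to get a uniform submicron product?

Signing off now could label feed rate harmless when slow feeding is causing the shoulder. Feed time is volume divided by flow, so your runs took ten, five and two minutes. In each, positive liposomes entered a vessel already containing negative, coated ones. These probably bind each other despite spare polymer, and comparable clumping would give overlapping curves.

The priority is to try a feed lasting seconds.

1. Characterize the uncoated stock by dynamic light scattering for size and polydispersity, and measure its zeta potential. Keep laser diffraction for following the shoulder.
2. Load the polymer first. A reasonable start is 2.5 mg/mL S100 in 100 mM phosphate at pH 8, receiving an equal volume of 5 mM lipid. Keep it ice-cold and mix vigorously during addition and for 30 minutes afterward. The small-scale setting is 1000 rpm, but check with dye that your impeller disperses a sudden addition promptly.
3. Run replicate batches with your two-minute feed, a ten-second feed and one rapid charge of about four seconds. The last requires 750 mL/min, so use a wide-bore syringe or funnel. Preserve short addition times as volume grows, provided mixing keeps up.
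4. Select the repeatable condition nearest the uncoated size and polydispersity. Negative zeta potential shows that polymer adsorbed, but will not rank the feeds.
5. If the shoulder remains, increase agitation, reduce lipid concentration or raise vesicle charge. Separately, bracket your polymer concentration from below and above, because insufficient polymer promotes aggregation while a surplus can add size.
6. Confirm by electron microscopy that the vesicles are separate.

The case for rapid feeding comes from one formulation at bench scale, with no established threshold, so these runs must define your range. Keep the word "noncritical" only if the well-mixed rapid charge offers no improvement either.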